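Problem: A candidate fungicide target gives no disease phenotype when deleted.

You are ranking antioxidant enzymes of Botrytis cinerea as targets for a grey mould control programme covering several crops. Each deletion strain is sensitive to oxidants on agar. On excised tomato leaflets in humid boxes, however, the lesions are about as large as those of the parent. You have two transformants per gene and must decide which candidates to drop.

Retest all strains together on several hosts before dropping any candidate. Detached tomato can largely conceal a need for reactive oxygen detoxification that shows on attached leaves of other plants, and no single host reveals every defect.

1. Confirm that the transformants agree and germinate and grow normally without stress. Generally unfit strains cannot be interpreted this way.

2. Add attached bean, Nicotiana benthamiana and Arabidopsis. Use three runs, five plants per host and at least three inoculations per plant and strain.

3. Prepare ungerminated conidia at 100,000/mL. Six hours of pregermination raises oxidant tolerance and shrinks the effect you want to measure.

4. On bean and tomato, apply 20 µL droplets in Gamborg's B5 with 25 mM glucose. On Arabidopsis, use B5 with 50 mM glucose and 0.3% agar. On N. benthamiana, set spore-bearing water-agar plugs over 10 µL of the bean medium.

5. At 48–60 hours, subtract droplet area from infected area and divide by the parent's mean for that host and run. Record the fraction of inoculations forming lesions too.

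6. Fit lesion size to strain, host and strain × host, accounting for run and plant. If the interaction is supported, report each host separately. Call a gene dispensable only in the assays tested.

7. Inoculate normal and RBOHD activation-impaired Arabidopsis, avoiding the knockout, which has altered growth and defence hormones. Because the parent also gains slightly from a weak oxidative burst, calculate R = (mutant/parent on impaired plants) / (mutant/parent on normal plants), with a confidence interval. R above one supports a role for host oxidants. Expect partial rescue.

The evidence for this host ranking is thin, and it confounds species with detachment and inoculation format. Compare attached and detached leaves of one species before blaming tomato itself, and pilot the panel for new cultivars or gene classes.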